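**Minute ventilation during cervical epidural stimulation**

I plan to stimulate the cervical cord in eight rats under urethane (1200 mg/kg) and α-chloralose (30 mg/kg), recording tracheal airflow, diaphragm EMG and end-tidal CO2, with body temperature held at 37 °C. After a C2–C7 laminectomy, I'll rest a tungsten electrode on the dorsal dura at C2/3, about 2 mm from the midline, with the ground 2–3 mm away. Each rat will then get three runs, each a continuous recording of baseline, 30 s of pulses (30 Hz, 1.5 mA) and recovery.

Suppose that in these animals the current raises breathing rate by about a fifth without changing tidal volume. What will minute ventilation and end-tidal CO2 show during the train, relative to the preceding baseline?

Minute ventilation will rise by about 20% during the train, and end-tidal CO2 will fall below the preceding baseline, probably by a few mmHg.

Minute ventilation is breathing rate multiplied by tidal volume, so 1.2 times the rate at the same volume gives 1.2 times the ventilation. Because each breath is the same size, the fraction spent on dead space stays about the same, and alveolar ventilation also rises by about a fifth. CO2 is then cleared faster than it is produced, and its alveolar concentration drops.

At steady state with unchanged CO2 production, end-tidal CO2 would settle at 1/1.2 of baseline, for example going from 40 to about 33 mmHg. Blood and tissue CO2 stores slow that change, so a 30 s train should produce only part of it, roughly 2–5 mmHg. Ventilation will follow the breathing rate immediately, while end-tidal CO2 will drift down over successive breaths and be lowest near the end of the train.

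Could the electrode pressing on the dura be responsible for the change in breathing? To mimic stimulation, the pressure would have to change when the pulses start and change back when they stop. Here the electrode rests in the same place throughout baseline, stimulation and recovery, so any effect of contact is already in the baseline against which you measure. A response that follows the train over three runs in each rat can reasonably be attributed to the current.

Once the pulses end, breathing rate and ventilation should return towards baseline, with end-tidal CO2 recovering more slowly as the stores refill.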